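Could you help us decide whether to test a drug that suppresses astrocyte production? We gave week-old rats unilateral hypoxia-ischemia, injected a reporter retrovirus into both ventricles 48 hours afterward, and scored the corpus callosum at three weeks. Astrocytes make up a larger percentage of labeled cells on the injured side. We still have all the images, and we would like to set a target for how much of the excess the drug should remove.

First establish that there is an excess. Your injured side probably has fewer labeled cells overall, because the insult depleted the dividing progenitors the virus infects. From equivalently sampled callosal images, calculate R as total injured labeled cells over total contralateral labeled cells. Multiply R by the fold change in astrocyte percentage. Only a product above one means more labeled astrocytes, so a doubled share of half as many cells is no gain. If the product is one or less, these data give you no surplus for the drug to remove.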